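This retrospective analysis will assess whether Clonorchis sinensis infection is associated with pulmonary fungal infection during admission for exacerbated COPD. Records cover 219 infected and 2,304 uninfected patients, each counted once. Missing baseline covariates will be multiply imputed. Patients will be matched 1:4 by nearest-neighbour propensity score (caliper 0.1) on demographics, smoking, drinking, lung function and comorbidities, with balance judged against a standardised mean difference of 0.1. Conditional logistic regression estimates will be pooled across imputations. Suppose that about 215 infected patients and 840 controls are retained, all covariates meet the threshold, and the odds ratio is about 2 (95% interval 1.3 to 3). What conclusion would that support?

Propensity matching pairs each infected patient with uninfected patients who had a similar probability of infection given their recorded characteristics. It therefore estimates the association among people resembling the infected group, and unused controls are those who were less comparable or surplus to the ratio.

Leaving out nearly two thirds of the controls raises the question of whether weighting or full-cohort regression would give a different answer. That would be a serious concern if many infected patients were lost or the matched groups remained dissimilar. Here, about 98% of infected patients are retained, with nearly four controls each. Precision is limited mainly by the smaller group, so using every control would narrow the interval only modestly. All standardised differences are below 0.1, and imbalances that small are very unlikely to generate a doubling of the odds. Another reasonable adjustment for the same covariates should give a broadly similar estimate for these patients.

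The result would support the conclusion that, among patients admitted with exacerbated COPD, C. sinensis infection is associated with about twice the odds of pulmonary fungal infection after accounting for the measured characteristics. The interval excludes no association and is compatible with odds from about 30% higher to threefold. We will report the pooled odds ratio and interval with the balance table and the fungal infection rate in each matched group, describing it as an adjusted association, since retrospective records alone cannot establish causation.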